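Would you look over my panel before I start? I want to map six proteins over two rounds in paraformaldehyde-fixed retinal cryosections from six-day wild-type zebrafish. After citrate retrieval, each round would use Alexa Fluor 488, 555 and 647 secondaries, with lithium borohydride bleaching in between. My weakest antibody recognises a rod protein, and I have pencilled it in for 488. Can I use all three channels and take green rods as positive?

Yes, the panel is sound with ordinary controls. Green rods are misleading when the fish carry a reporter such as YFP, which, like DsRed, can remain fluorescent in fixed retinal sections after boiling and bleaching. Experience with that differs across labs, so people using such lines need to check treated, unstained sections before sharing a channel with the reporter. Your fish are wild type and have no reporter to leave behind.

I would run the experiment this way.

1. Retrieve in 10 mM sodium citrate at pH 6, holding the slides at about 100°C for 20 minutes. Cool, wash and block them.
2. Set aside a no-primary section and carry it through both rounds. It will show the tissue's natural fluorescence and any stray binding of the secondaries.
3. Put the rod antibody and your other weak ones in round one, leaving labels that are hard to remove for round two. Image the samples and the control with matching settings.
4. Bleach for 30 minutes in lithium borohydride at 1–2 mg/ml, with at least 300 lux of white light on the slides. This brings down the 488 and 647 signals.
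5. Look at the 555 channel, since Alexa Fluor dyes there can resist bleaching. If your secondary is still visible, give the slides 30 minutes in pH 6 citrate at 60°C.
6. Image all three channels before restaining. Some dye can linger, and these pictures will keep you from crediting it to a second-round target.
7. Apply the remaining three antibodies, taking the usual care that the new secondaries do not recognise primaries left from round one, and image again.

Keep the rod antibody in 488, use all three channels, and score rods as positive when they stand clearly above the no-primary section.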